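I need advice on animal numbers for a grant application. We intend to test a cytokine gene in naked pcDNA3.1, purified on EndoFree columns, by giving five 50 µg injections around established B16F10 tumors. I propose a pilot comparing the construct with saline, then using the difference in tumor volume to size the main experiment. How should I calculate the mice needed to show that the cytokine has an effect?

A gap between construct and saline arises from everything in the syringe, including the vector preparation. Empty kit-purified pcDNA3.1 slows established B16F10 tumors even at less than 0.1 EU/ml. Your pilot could therefore overstate the cytokine's contribution and leave the main experiment underpowered.

Add identically prepared empty vector to the pilot. Give both plasmids three Triton X-114 extractions, after which empty vector has minimal activity. Each round involves chilling the DNA with detergent, warming to 37°C, spinning, and keeping the upper phase. Recover the DNA with isopropanol.

For 80% power at a two-sided 5% significance level, the number per group is approximately n = 16s²/d². Here s is the standard deviation of tumor volume on a prespecified day, and d is the expected difference between construct and matched empty vector. The choice of d matters greatly: if it were half the gap from saline, you would need four times as many mice.

Base your animal request on the difference from extracted empty vector.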